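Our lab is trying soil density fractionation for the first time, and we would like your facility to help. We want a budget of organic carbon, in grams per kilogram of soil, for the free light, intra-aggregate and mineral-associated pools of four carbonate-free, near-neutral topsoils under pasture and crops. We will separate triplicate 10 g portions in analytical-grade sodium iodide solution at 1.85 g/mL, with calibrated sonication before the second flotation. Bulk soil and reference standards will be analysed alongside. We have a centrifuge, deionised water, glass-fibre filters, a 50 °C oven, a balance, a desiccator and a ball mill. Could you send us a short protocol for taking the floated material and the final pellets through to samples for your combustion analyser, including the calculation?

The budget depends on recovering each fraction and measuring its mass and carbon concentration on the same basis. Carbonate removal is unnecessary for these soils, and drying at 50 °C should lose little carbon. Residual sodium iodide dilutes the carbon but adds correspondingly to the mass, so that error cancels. Removing it is therefore unnecessary for the calculation, and the question is what removal would cost. Concentrated sodium displaces calcium that helps bind organic matter to clay. As rinses dilute the salt, that material can disperse or dissolve, and centrifugation cannot retrieve the dissolved part. Discarded washes would probably understate the mineral-associated pool, perhaps unequally among soils. The pellet should be dried unwashed.

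Filter the free light and intra-aggregate materials separately, rinse them with deionised water and wash them into preweighed dishes. Draw off the liquid above each pellet as completely as possible, then transfer the pellet to its dish and dry any transfer water with it. Bring all fractions to constant mass at 50 °C, cool in the desiccator and weigh. Mill each entire fraction to distribute the salt evenly, and store it sealed in the desiccator because the residue is hygroscopic.

Include a sample of the reagent to confirm that it is carbon-free, and agree halogen trapping with our operator before submission.

Pool carbon in g/kg soil equals measured carbon in g/kg multiplied by fraction mass and divided by moisture-corrected starting mass, with no subtraction for salt. For example, a salty pellet of 12 g at 15 g/kg from 10 g of soil gives 18 g/kg. Report replicate means and recovery against bulk carbon.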